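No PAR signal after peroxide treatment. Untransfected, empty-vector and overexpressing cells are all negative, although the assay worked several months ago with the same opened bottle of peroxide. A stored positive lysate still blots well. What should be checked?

Check the peroxide first. It decomposes after opening, especially with light, warmth or trace metals, and a dead stock would explain why all three groups are negative. The stored lysate shows that the antibody and blot work, but does not test treatment or lysis.

The possible causes, likeliest first, are:

1. The peroxide has decayed. Open a new bottle and dilute it immediately before use. The old stock can be checked at 240 nm, where the extinction coefficient is 43.6 per molar per centimetre. A 1:1000 dilution of 30% stock should read about 0.43 in a 1 cm quartz cuvette.
2. The medium is consuming it. Pyruvate and serum remove peroxide, and dense cultures clear it quickly. Treat cells at about 70% confluence in warm PBS or serum-free, pyruvate-free medium.
3. The peak is being missed. PAR rises within minutes and can be largely gone by 30 minutes, so harvest at 5 to 10 minutes.
4. PAR is being degraded during harvest. Lyse directly in hot SDS buffer, or include a PARG inhibitor in cold lysis buffer. Adding a PARP inhibitor at lysis also prevents artificial synthesis triggered by sheared DNA.

One small experiment on untransfected cells should settle it. Compare no treatment, old peroxide and new peroxide, both at a nominal 1 mM for 10 minutes in PBS. Add a well treated with 0.01% MMS for 30 minutes plus a PARG inhibitor, such as 1 µM PDD00017273. Lyse everything in hot SDS and run it beside the stored positive, keeping the top of the gel.

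If only the new peroxide works, discard the old bottle. If both work, the earlier medium, timing or lysis was responsible. If only MMS works, repeat the peroxide with PARG inhibitor. If nothing works, blot for PARP1 and thaw an earlier passage.

Store the replacement dark at 4 °C, date it, and never pipette directly from the bottle.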